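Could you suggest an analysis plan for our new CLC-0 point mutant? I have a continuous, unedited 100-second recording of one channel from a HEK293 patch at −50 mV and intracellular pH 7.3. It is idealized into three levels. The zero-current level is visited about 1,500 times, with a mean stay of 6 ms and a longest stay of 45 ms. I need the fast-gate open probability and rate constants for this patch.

Your record can be analyzed as it stands. Trouble arises when a channel also closes its slow gate, as Y512A frequently does, adding a tail of longer zero-current events that makes fast opening look too slow. Your longest event shows no sign of that. Among 1,500 exponential dwells averaging 6 ms, the longest should be near 6 ms × ln(1,500), or 44 ms. Yours is what fast gating alone predicts, so keep every event.

1. Sum the times with zero, one and two pores open to get T₀, T₁ and T₂.
2. Divide T₁/2 + T₂ by the total time to get Po.
3. Divide the number of opening steps by 2T₀ + T₁ for the per-pore opening rate.
4. Divide the number of closing steps by 2T₂ + T₁ for the closing rate.
5. Apply your normal missed-event correction if dwells approach the dead time, and confirm that the occupancies are binomial.

Look at the closed times afresh if you change the voltage, chloride, pH or temperature.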